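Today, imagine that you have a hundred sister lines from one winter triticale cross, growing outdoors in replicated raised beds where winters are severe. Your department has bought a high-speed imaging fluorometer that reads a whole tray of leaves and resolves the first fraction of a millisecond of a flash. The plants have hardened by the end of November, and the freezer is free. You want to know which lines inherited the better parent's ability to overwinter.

Leave the plants outside until late winter, and collect undamaged leaves after weeks of natural frost, before growth restarts. Nothing else I say today matters as much. November leaves will give you beautiful images, but those images will say little about survival. Perhaps thylakoids must live through real freezes before they represent the plant. That explanation is unproven, but a camera reads the same membranes as a leaf clip, so the timing still applies.

When the day comes, gather about ten leaves per line across the beds, and bag them with ice to start freezing. In darkness, take them from 0 to −18 °C at 1.5 °C per hour, hold for four hours, and bring them back to 2 °C equally slowly. After 30 dark minutes at room temperature, apply a saturating flash. Record Fo, F300 at 300 microseconds, FJ at two milliseconds, and Fm.

Now work out three quantities: φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo), and Mo = 4(F300 − Fo)/(Fm − Fo). Trapping is φPo × Fo. Multiply that by (1 − VJ) for electron transport. The two reaction-center densities are φPo × (VJ/Mo) × Fo and φPo × (VJ/Mo) × Fm. Higher means hardier for all four, and they are more dependable than Fv/Fm.

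Should you believe your run? Take line means from one date and correlate each indicator with dissipation, Fo minus trapping. You want four negative signs. Positive or mixed signs suggest that you came too early, so return later. If you pass, correlate the four with (Mo/VJ)(1 − VJ), expecting values above roughly 0.7. No relationship there warns of heavy field damage, though the ranking may still be useful.

These checks were worked out after the fact, on material from a single cold site. So freeze whole plants of your favorite lines and see whether they regrow.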